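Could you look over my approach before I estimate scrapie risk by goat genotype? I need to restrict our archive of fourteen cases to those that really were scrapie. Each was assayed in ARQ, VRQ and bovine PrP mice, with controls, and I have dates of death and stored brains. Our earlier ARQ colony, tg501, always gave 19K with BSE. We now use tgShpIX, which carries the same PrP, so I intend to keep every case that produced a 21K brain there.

Rebuild the case list first, because that filter could admit BSE and distort your genotype estimates. Uniform 19K in tg501 does not carry over to tgShpIX, where you should expect very roughly one BSE brain in six to show 21K.

1. Discard records of negative mice that died before day 100.
2. Per case and line, average the positive animals' survival. Assign 1.00 if it is under 200 days, 0.83 in the 200s, 0.67 in the 300s, 0.50 in the 400s, 0.33 in the 500s and otherwise 0.17. Multiply by the attack rate to get transmission efficiency.
3. Set aside as BSE-like any case whose VRQ efficiency trails both the others. This is the key comparison.
4. Read each positive brain beside controls from its own line. In bovine PrP mice, scrapie-derived 19K is much less glycosylated than BSE.
5. Keep cases only where ranking and blots agree on scrapie. Leave contradictory or barely transmitting cases unclassified.

The supporting evidence is slim, low titre can skew rankings, and mixtures are untested. Check that your BSE control ranks as expected.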